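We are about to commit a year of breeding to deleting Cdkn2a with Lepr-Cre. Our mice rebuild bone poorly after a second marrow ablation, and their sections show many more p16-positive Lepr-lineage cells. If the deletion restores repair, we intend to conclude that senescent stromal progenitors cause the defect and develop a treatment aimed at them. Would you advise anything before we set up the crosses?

Identify the p16-positive cells first. After repeated injury they are probably mostly adipocytes, which inherit your reporter and would inherit the deletion too. Even a successful rescue would therefore not single out progenitors.

Stain existing sections for p16, perilipin and LepR, resolving nuclei in z-stacks. For each animal, count adipocytes and perilipin-negative LepR-positive stroma separately, then compare their densities and p16-positive fractions with controls. Evidence for adipocyte dominance is limited, so let those counts guide you. If the stromal fraction has not risen, reconsider your target before breeding.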